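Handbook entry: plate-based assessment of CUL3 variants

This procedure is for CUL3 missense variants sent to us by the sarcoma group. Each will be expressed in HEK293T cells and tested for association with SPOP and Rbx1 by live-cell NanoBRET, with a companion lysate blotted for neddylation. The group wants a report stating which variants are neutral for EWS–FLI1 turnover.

It is customary to pass any variant with three normal readouts, but none of them measures substrate capture or destruction. In cultured cells, the conservative change E358Q preserves SPOP binding, Rbx1 binding and neddylation, yet fails to lower EWS–FLI1.

1. Titrate variant and wild-type CUL3 over matched, nonsaturating levels beside empty vector, and measure EWS–FLI1 abundance. Omit proteasome inhibitor, which would erase the difference. This readout counts most because it reflects failed capture or failed ubiquitin transfer.
2. Require a clear drop with wild type. Otherwise the plate is uninformative, so adjust and repeat.
3. Compare SPOP–EWS–FLI1 binding at equal substrate input, since accumulated substrate can hide weak binding. Normal binding alone earns no pass.
4. If a carrier line exists, deplete CUL3 and SPOP separately there and in wild-type lines, verifying each depletion. A rise confined to wild-type lines suggests pathway impairment, though this supporting test has not been benchmarked against others.
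5. Report variants that match wild type across doses as functional for EWS–FLI1 under these conditions. For any that reproducibly lower it less, withhold the neutral call and measure half-life.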